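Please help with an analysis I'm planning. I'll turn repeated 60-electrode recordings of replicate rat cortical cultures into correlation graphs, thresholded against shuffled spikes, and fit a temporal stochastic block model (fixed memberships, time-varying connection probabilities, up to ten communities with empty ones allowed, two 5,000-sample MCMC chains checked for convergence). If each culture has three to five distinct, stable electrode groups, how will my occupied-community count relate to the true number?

I'll start with how much information each culture supplies. Sixty electrodes give 1,770 pairs per recording. Three to five similarly sized groups would hold 12–20 electrodes each, with roughly 70–190 internal pairs, observed repeatedly. That is ample for distinct groups, and their stability suits fixed memberships.

Could I run out of communities and force groups together? That would require a true number near or above ten. Here five to seven slots are spare, and since they can stay empty, the cap neither forces merging nor demands ten groups.

Could the spare slots fill spuriously? A few silent or unusually active electrodes might form their own class, or a stray electrode might briefly occupy one during sampling. But each extra community needs its own connection probabilities over time, which the Bayesian fit penalises. With distinct groups, I would expect an occasional small extra class at most.

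I therefore expect your occupied count, fitted per culture, to match the true number closely, usually three to five. Report its posterior distribution alongside community sizes, and confirm that both chains agree on which electrodes belong together. Raising the cap would only be warranted if the count approached ten.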